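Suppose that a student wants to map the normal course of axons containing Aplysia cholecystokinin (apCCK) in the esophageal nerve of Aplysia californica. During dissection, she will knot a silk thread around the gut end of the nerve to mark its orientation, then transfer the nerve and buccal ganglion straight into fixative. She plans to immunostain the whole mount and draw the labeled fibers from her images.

The images can be read directly as a map of normal staining. A tie does alter the picture when it severs this nerve and the animal lives on for three days at about 15°C, by which time apCCK staining has weakened on the ganglion side. Here the thread goes on at dissection and fixation follows at once, so the knot is simply a marker. The student should fix overnight, stain and image as usual, and trace the fibers along the nerve, using the thread to label the gut end of each drawing.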